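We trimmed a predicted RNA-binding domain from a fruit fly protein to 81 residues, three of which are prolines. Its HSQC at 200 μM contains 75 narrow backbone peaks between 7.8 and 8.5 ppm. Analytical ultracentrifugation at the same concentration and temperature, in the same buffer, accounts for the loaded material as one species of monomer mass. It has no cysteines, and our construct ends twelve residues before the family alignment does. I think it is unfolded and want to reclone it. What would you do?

I would reclone it. A crowded spectrum can mislead when folded molecules assemble into particles so large that their core resonances disappear. Your ultracentrifugation run excludes that explanation under the conditions of the NMR experiment. The spectrum agrees, since 75 of a possible 77 backbone peaks are present and narrow. A dilution and detergent series would only cost you instrument time.

Start with the boundary, because the missing twelve residues could supply a strand or helix that the fold needs. Make one construct covering the entire family alignment and another with about five additional residues at each end, avoiding cuts within predicted secondary structure. Disulfide scrambling is impossible without cysteines, but check whether related domains need a cofactor.

Label the new proteins and record their spectra under your present conditions. Look for amide peaks spreading well outside the central band, with a total close to the number of nonproline residues minus one. Take the shortest construct that meets both criteria into your RNA experiments. If neither does, try including the neighboring domain or adding RNA, since some sequences fold only with a partner.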